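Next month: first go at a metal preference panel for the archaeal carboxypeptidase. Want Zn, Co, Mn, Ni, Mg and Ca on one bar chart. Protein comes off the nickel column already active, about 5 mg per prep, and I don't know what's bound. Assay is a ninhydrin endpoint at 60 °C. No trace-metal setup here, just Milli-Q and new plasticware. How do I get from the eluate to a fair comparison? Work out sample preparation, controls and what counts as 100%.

Strip one batch to the apo form, then reconstitute aliquots side by side, since the eluate probably holds a mixture including nickel. Define 100% as the specific activity of enzyme taken through identical handling without chelator, then given its optimal zinc concentration. Show it without added metal too, but metal lost during handling could make that reference inflate recovery.

- Cleave the His tag if possible, because it binds metals. Save some eluate for outsourced ICP-MS.
- Dialyse about 2 mg against 10 mM EDTA and 1 mM phenanthroline for a day, then against three changes of Chelex-treated 50 mM HEPES, 100 mM NaCl. Set pH 7.5 at 60 °C. Avoid Tris and ammonium salts, which interfere with ninhydrin. Milli-Q and new plastic are adequate.
- Aim for under 5% residual activity. If it stays higher, repeat chelation at 40 to 50 °C.
- Preincubate with each fresh metal chloride at 0.01, 0.1 and 1 mM for 15 minutes at 60 °C, keeping that concentration in the assay. Excess zinc often inhibits, so one concentration can mislead.
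- Include apo without metal, zero-time samples, and enzyme-free blanks and amino acid standards containing each metal, since metals can alter colour yield.

Reversibility varies between enzymes, so strip and restore a small aliquot first. If recovery is poor, try EDTA alone and add zinc and calcium together, since phenanthroline occasionally inactivates permanently and some peptidases need both metals.

Run a pilot time course with the fastest metal and choose a linear endpoint below 10% substrate conversion. Plot triplicates at each metal's best concentration, labelled, beside the apo and control bars, then repeat with a second prep. Cobalt exceeding 100% is common and doesn't identify the native metal.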